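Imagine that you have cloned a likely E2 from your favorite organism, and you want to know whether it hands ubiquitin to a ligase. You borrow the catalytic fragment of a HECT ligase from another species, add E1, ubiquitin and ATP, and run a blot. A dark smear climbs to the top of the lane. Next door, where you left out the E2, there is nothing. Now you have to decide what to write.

Notice that you took away two things: a possible catalyst and a protein that can touch other proteins. Which mattered? You cannot tell. With shortened HUWE1, even an E2 variant with no catalytic cysteine can produce this picture. We have little evidence on how widely that happens, so you test your own system.

Ask first whether your protein picks ubiquitin up. Give it E1, ubiquitin, magnesium and ATP for up to ten minutes, with no ligase or partner. On a nonreducing gel, some should run about 8.5 kDa heavier, and reducing agent should erase that band.

Then ask whether the smear needs that chemistry. Replace the catalytic cysteine with alanine, verify that the protein folds but cannot charge, and use it at the wild-type concentration. If wild type charges and only wild type smears, you may write "transfer." If both smear, this assay cannot decide.

Be equally careful with negatives. A Ubc13-type enzyme should meet the ligase both with and without its variant partner, and its products may be single ubiquitin additions or free chains.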